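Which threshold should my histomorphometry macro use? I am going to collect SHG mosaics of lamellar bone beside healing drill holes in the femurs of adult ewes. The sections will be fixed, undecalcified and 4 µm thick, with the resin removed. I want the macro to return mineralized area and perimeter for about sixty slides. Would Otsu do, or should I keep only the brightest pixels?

Compare SHG with a calcium or backscattered electron map on a few slides before choosing any threshold. Deep osteoid in this material generates SHG about 8 µm beyond the mineral, so Otsu can inflate your area. A stricter cutoff could even retain osteoid and discard bone, since this fibril-poor layer can be the brighter one. My bet is that its molecules are already ordered enough to give a signal. That mineral dims the bone is only a suspicion.

Take both images from one section, as serial sections won't match. Align internal features, such as marrow iron and bone zinc in X-ray fluorescence. Don't let the macro fit the outlines together, because high-energy backscatter misses osteoid.

If SHG overshoots, my first try would be to make the bone mask from the registered mineral image and calculate area and perimeter from that. Should you also export intensities, omit the boundary zone of about 10 µm where mineral builds up. Write the macro to accept two images, and use the SHG one to find collagen.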